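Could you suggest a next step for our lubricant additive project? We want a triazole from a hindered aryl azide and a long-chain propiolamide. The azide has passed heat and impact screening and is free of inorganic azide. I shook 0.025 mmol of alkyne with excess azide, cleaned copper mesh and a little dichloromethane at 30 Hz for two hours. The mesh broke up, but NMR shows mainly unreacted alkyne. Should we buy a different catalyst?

Keep the mesh for now. Repeat with 1.0 equiv sodium ascorbate, about 5 mg, and allow 6–8 h. Even metallic copper can benefit from this reductant, and a brief run without it may understate a hindered pair's yield severalfold. Quantify by internal-standard NMR at 3, 6 and 8 h, and keep going while product accumulates. Etching of the pieces, beyond simple breakage, is a qualitative hint of activation. Support for this approach is limited, so include a matching jar without ascorbate before deciding on a purchase.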